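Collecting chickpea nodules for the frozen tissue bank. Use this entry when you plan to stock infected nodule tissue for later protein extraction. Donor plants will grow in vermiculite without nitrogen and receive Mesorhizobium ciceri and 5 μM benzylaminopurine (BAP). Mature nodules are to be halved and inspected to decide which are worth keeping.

1. Grow uninoculated BAP-treated controls, plus inoculated and uninoculated solvent controls. BAP produces uninfected pseudonodules that look pink when mature, although that colour hasn't been quantified.
2. Freeze one half of each structure separately and embed its partner in 3% agarose, so each can be checked.
3. Stain 100 μm sections with 0.05% toluidine blue (pH 4.4), because infected cells appear large and dark purple, whereas pseudonodule cells are smaller and clear inside.
4. Resolve doubts by testing whether isolates nodulate sterile-grown chickpea, since staining could miss sparse infection.
5. Bank only halves whose partners show infected cells.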